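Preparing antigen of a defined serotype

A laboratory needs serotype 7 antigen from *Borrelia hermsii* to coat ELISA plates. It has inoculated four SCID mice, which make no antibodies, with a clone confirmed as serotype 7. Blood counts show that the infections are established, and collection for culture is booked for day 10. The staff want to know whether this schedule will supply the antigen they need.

Expect most day-10 cultures to be mixed, and harvest earlier. Gene conversion changes the expressed vmp gene spontaneously, so variants accumulate beside the founder even without antibodies. Day 3 is a reasonable starting point, but the limited evidence for undetectable switching then comes from immunocompetent mice. Type serial samples from your SCID mice and choose the earliest day with adequate yield and purity. Keep outgrowth brief. Before pooling, compare each culture's expression-locus digest and sequencing trace with those of the inoculum, looking for extra bands and overlapping peaks.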